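Two substances that give a signal in the same place are easily counted as one.

When milk is treated with a cross-linking enzyme, its whey protein peaks on a chromatogram can hold steady or grow while the unmodified proteins dwindle. Linked products probably leave the column at the same moment and are counted as survivors.

In mass spectra of dissolved organic matter, ions of almost equal mass can merge into one symmetrical peak. It receives a single formula, and hidden phosphorus or halogen compounds go unsuspected until the fragments are examined.

In each case, position is trusted to establish identity.

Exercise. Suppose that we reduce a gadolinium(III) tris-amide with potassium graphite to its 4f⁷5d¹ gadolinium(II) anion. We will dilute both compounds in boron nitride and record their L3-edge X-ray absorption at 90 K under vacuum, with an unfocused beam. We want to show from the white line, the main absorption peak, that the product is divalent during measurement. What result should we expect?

Solution. Two close relatives are to be identified by one coordinate. If they barely differ along it, either of them, or any blend, gives much the same reading. Here the coordinate is peak energy. An added 4f electron lowers it by 7–8 eV, but a diffuse 5d electron typically lowers it by only 0.2–1 eV. Expect nearly coincident peaks, so that a partly oxidized product could pass as pure, or a sound one be rejected.

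A second property is known for tris-cyclopentadienyl complexes. The second derivative of the trivalent spectrum has an extra minimum 2–3 eV below the white-line maximum, which vanishes on reduction to 4fⁿ5d¹. For amides this needs validating. Measure precursor, product and a 1:1 mixture with identical settings and a calibration foil, then differentiate with the same grid and smoothing. If the test carries over, the minimum should be clear in the precursor and weaker in the mixture. Only then take its absence from the product, at comparable noise, as qualitative evidence of predominantly gadolinium(II).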